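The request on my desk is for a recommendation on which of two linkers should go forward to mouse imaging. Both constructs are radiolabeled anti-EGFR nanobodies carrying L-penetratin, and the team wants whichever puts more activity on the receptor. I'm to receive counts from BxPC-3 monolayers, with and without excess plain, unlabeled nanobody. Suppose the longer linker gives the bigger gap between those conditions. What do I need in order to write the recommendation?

Choosing the longer linker on that basis would mean treating the gap as EGFR binding. Yet an anti-EGFR nanobody with L-penetratin is partly competed by plain nanobody on nominally receptor-negative HEK293 monolayers too. I don't know whether our linkers and cells behave that way, but a wider gap could reflect extra displaceable background. I can't promise the team that either construct puts at least that much on the receptor.

So the essential request is for a verified BxPC-3 EGFR knockout, tested with each construct, blocked and unblocked, in the same run as the parent cells.

If a construct shows a knockout gap larger than replicate scatter, part of its blockable signal needs no EGFR. I'd then begin by trying parent gap minus knockout gap for that construct. I would quote this as an estimate next to the raw gap, because it's an unvalidated fix that assumes both lines contribute the same displaceable background. Having both will show whether the choice hinges on the correction.

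I'll request the knockout plates today and pick the linker once they're counted.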